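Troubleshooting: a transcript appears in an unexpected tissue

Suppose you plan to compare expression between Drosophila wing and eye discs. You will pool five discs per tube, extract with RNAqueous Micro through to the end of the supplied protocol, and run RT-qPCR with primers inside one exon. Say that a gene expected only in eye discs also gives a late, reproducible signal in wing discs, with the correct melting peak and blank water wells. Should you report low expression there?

A primer pair within one exon makes the same product from genomic DNA as from cDNA. A correct melting peak cannot distinguish them, and blank water wells say nothing about DNA that came from the tissue. Such DNA can outlast the RNAqueous DNase step, as happens with very small embryo samples from zebrafish. Fly discs may or may not do the same, so test the RNA itself.

**Check.** Select an ordinary fly gene and a multicopy fly repeat, with primers that amplify genomic DNA. Your target can serve as the gene. The repeat provides many more templates per genome, so at comparable efficiency it finds traces that a gene assay alone would miss. Run both assays on 2 ng of each RNA without reverse transcription. Put water and fly genomic DNA on the same plate.

**Interpret.** If the genomic DNA control fails, fix the assay before reading the samples. If neither sample signal rises above water, go ahead. If the repeat alone is faintly positive, another digest is optional. If the gene amplifies or the repeat is strong, the RNA needs further treatment.

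**Treat.** The first thing to try is Heat&Run, after the kit's own DNase step. For every 20 µL of RNA, add 1 µL of HL-dsDNase and 2 µL of 10× buffer. Keep it at 37 °C for 10 minutes and then at 58 °C for 5 minutes. Use it without cleanup, and rerun both assays to see how much DNA is left.

**If the signal persists.** Extract fresh discs with another kit. Begin with RNeasy Plus Micro, keep its gDNA Eliminator step, and test that RNA in the same way.

**Decide.** Make new cDNA from RNA that passes and measure the target again. Report low expression in the wing disc samples if the signal remains with reverse transcription and is absent without it.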